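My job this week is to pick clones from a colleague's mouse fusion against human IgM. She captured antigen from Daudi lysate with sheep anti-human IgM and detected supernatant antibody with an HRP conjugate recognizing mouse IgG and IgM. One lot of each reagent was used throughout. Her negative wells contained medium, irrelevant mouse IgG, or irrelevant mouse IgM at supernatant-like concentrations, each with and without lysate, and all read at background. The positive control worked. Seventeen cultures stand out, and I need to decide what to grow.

Can I take these readings at face value? This format misleads when the capture serum recognizes mouse μ chains as well as human ones. It then holds any mouse IgM on the plate, and secretion alone passes for binding. Medium and IgG controls would miss that.

But her negatives include irrelevant mouse IgM at a realistic concentration, on the same capture lot, with a conjugate able to see it. Those wells stayed at background, so this coat is not catching mouse IgM. I have no reason to add another detector or change the coat, and I can treat all seventeen as ordinary primary hits, whatever their class.

I'll move them into 24-well plates, freeze a vial of each, and repeat her ELISA with and without lysate. Those that repeat and need lysate will go to limiting dilution and isotyping. As with any lysate screen, a hit might recognize a protein that came down with the antigen, so I'll confirm on purified human IgM and on IgM-positive and IgM-negative cells. Her protocol stays as written.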